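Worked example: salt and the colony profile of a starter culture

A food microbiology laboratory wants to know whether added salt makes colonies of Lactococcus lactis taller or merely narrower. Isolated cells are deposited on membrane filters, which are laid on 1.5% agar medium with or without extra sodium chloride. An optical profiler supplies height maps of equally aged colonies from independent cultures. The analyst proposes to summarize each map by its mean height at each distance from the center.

Before accepting such a summary, consider whether the organism can propel itself across the support. A membrane allows motile E. coli to move even when it lies on hard agar, and the resulting colonies are asymmetric and inconsistent. Quantitative shape work with that species therefore starts from a strain lacking the flagellin gene, fliC. Lactococcus lactis, however, is naturally nonmotile and has no flagella. The starter culture can be used unmodified, and the proposed analysis is appropriate.

Begin by subtracting the plane of the filter from each map. Take the centroid of the colony footprint as the origin, and inspect a few transects to confirm that they agree. Divide the map into narrow rings of width Δr, and let h(r) be the mean height in the ring at radius r. The local slope is approximately [h(r + Δr) − h(r)]/Δr.

Overlay the curves from independent cultures for each treatment. Central height shows whether salt makes colonies taller, while the radius at which height reaches zero shows whether it makes them narrower. Examine the slopes as well, because domes with equal height and width can still differ in curvature.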